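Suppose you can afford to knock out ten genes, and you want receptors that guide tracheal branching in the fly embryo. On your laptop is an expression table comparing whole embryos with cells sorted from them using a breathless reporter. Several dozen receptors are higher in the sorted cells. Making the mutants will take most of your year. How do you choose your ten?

Most of you would cross off the midline genes and take the top ten. You could then spend your year on a gut receptor. The breathless enhancer also works in endoderm, amnioserosa and lateral ectoderm. Your eye skips those cells, but the sorter keeps them, and even trachealess may rise only about twofold. So turn up the microscope gain, inspect whole embryos at each collected stage, and note everything that glows. Look for those tissues' markers in your table. Then stain for each shortlisted receptor alongside a tracheal marker before making any mutant.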